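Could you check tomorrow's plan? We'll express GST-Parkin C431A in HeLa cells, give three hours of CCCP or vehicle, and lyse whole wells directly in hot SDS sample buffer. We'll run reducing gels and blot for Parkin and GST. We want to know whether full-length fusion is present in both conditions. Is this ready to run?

You have a tagged mutant, and labels can change what their carriers associate with. Dyes on fiber-forming peptides, for instance, can alter apparent mixing, probably by disturbing the contacts between them.

That misleads when the fusion's behaviour is attributed to the native protein. GST dimerizes and lets dead Parkin accumulate on depolarized mitochondria, probably through multivalent phospho-ubiquitin binding, although the HA-tagged mutant is recruited poorly.

Your fusion may well relocate, but your question concerns the fusion itself, and whole-well lysis collects it wherever it sits. Hot SDS also separates the dimers. Go ahead, load equal amounts, and look for a band near 78 kDa with both antibodies.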